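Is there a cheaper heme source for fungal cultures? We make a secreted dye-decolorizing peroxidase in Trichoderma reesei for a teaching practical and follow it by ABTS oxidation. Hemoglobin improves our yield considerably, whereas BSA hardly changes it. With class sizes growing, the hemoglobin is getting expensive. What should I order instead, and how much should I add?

Try skim milk powder and soy protein before buying any heme. Hemoglobin could be helping simply as a protein, and BSA is too weak a control to exclude that. For Aspergillus niger making manganese peroxidase, albumin gives a small fraction of hemoglobin's benefit, whereas soy or milk can give all of it, even after the protease regulator prtT is deleted. Hemin can be useless there. Experience varies between labs, and Trichoderma needs its own check.

Make 50 g/L stocks and autoclave them for 15 minutes. Start with soy at 5 g/L or milk at 7.5 g/L, and try a dose on either side. Alongside, grow flasks with no additive, fresh hemin, hemin plus protein, and filtered hemoglobin at matching protein doses. Keep 5 g/L casamino acids throughout and take blank-corrected readings daily for four days.

Divide each protein's gain over the no-additive flask by hemoglobin's gain that day. If you get roughly one or more, order that protein. Shop for heme only if hemin helps. Both powders will complicate any purification your students do.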